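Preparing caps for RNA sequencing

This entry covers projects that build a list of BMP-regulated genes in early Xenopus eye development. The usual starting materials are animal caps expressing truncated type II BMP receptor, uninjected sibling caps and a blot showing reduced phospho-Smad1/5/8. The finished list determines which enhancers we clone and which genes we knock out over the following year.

Approve the dose against both Smad pathways before making libraries. The receptor can strongly inhibit Activin/Nodal–Smad2 while BMP blockade is incomplete. Because the combination drives retinal fate, genes responding to it could be wrongly listed as BMP targets.

1. Inject 0, 30, 60, 125, 250 and 500 pg per cell at the two-cell stage. Low doses offer the best chance of selectivity.

2. Load 20–75 µg of lysate containing phosphatase inhibitors, because phospho-Smad2 is scarce. If needed, add about 50 pg of Smad2 RNA per cell across a parallel series. Its inhibitor-free control must neither elongate nor induce eye-field genes.

3. Run 100 µM SB431542 to validate the Smad2 readout. Doubling it also lowers phospho-Smad1/5/8.

4. Measure both phospho-Smads, both totals and a loading control at stage 15, preferably in three clutches. Remaining activity equals treated phospho-Smad/loading divided by control phospho-Smad/loading. Stable totals exclude simple protein loss.

5. Confirm the transcriptional response. Epidermal keratin should decline, while loss of detectable brachyury warns of Smad2 inhibition. Missing mesoderm markers cannot establish specificity.

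6. Reject every dose that pushes phospho-Smad2 below control variation, then select the strongest BMP inhibition left. The gene list depends chiefly on this step. A selective dose may not exist, so be ready to change inhibitors or label the dataset as dual inhibition.

7. Check both pathways with 10–20 µM dorsomorphin for independent support. Smad2 can be affected at 30 µM, and 40 µM is lethal to cells.

8. Sequence control, BMP inhibitor, SB431542 and combination samples to distinguish their contributions. If the combination resembles BMP inhibitor alone, recheck whether Smad2 was already suppressed.

These doses have limited support and other groups report mixed outcomes, so verify them here. Transcripts may also behave differently from graft fate. Before making retina in another system, compare eye-field expression and tissue formation with and without Activin/Nodal inhibition. Sustained dual blockade can repress those genes in adherent human embryonic stem cells.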